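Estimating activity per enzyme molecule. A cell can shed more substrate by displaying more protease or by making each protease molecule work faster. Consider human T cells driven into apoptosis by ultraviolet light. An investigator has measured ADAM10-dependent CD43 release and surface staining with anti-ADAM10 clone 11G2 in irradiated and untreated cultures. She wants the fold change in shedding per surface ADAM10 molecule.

Staining arises only where an antibody can reach its epitope. On apoptotic T cells, 11G2 binding can almost vanish as shedding increases, and indirect evidence suggests that exposed phosphatidylserine holds the epitope too near the membrane. Dividing by this signal could greatly inflate activity per molecule. Instead, obtain the apoptotic-to-live abundance ratio by surface-biotinylating equal numbers of sorted, intact cells and immunoblotting the captured mature ADAM10 under denaturing conditions. Divide the corresponding fold change in shedding per cell by that ratio. Do not assume it equals one, because some enzyme may really be lost.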